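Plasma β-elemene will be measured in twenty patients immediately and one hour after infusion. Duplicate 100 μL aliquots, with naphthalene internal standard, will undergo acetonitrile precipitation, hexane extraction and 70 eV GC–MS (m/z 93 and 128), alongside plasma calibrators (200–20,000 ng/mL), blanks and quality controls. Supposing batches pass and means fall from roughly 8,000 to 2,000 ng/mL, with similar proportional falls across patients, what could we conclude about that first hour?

Each concentration will be read from the ratio of β-elemene to naphthalene against the plasma calibration curve. Both expected means lie well within range, at about forty and ten times the lowest calibrator, and passing quality controls would support accuracy to roughly 15%.

Could co-extracted plasma components distort the signal enough to matter? Precipitation and hexane extraction leave proteins and salts behind, and gas-phase electron ionisation is much less prone to suppression than electrospray. Some lipid will reach the inlet and may modestly alter transfer, but the calibrators undergo the same extraction from plasma, and the internal standard corrects for much of the remaining variation. Any effect peculiar to one patient would be largely shared by both samples and cancel in their ratio. To create this fall, the response would have to change fourfold within an hour, consistently across twenty people, which is not credible here.

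We will therefore report each patient's one-hour to initial ratio, with the geometric mean and its confidence interval. A ratio of 0.25 amounts to two halvings in sixty minutes. This describes net disappearance from plasma through distribution and elimination together, since two time points cannot separate those processes or give a terminal half-life.

We could conclude that plasma β-elemene really falls by about 75% in the first hour after infusion, consistently across patients, with an apparent half-life of roughly 30 minutes over that interval.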